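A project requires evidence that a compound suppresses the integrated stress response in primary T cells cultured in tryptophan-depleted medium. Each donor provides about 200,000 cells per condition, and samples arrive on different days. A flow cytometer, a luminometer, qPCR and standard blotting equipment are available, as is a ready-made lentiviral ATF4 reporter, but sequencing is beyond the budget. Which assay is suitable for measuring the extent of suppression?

I would use RT-qPCR for a small panel of ATF4 target genes. It works comfortably with 200,000 cells, measures the endogenous response quantitatively, and lets you freeze lysates as donors arrive and process them together.

Measure ASNS, CHAC1, TRIB3 and DDIT3 against two reference genes, such as TBP and RPLP0, after checking that these stay stable under your conditions. Lyse in guanidinium buffer, store at −80 °C, and extract with a low-input column kit and DNase. Keep each donor's conditions on the same plate for a given gene.

Run complete and tryptophan-depleted medium, each with vehicle or compound. Use dialysed serum, since ordinary serum supplies tryptophan, and make the complete medium by adding tryptophan back at about 25 µM. Activate all samples identically with CD3/CD28, for example for 24 to 48 hours before washing into test medium, because resting cells respond weakly and yield little RNA. Pilot 4, 8 and 24 hours, then fix the earliest time giving strong induction. If cells allow, include 1 µM GCN2iB as a positive control and a compound dose series.

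Express suppression as the percentage of depletion-induced expression removed within each donor, and do paired statistics on ΔCt values. Five or six donors is a reasonable start. Check viability and CD25 or CD69 by flow on a small aliquot, because toxicity or reduced activation can mimic suppression.

Intracellular ATF4 flow cytometry is the better choice if you need to distinguish subsets, provided you can validate the antibody. Blotting for ATF4 and phospho-eIF2α helps locate where the compound acts, but is best done on expanded cells from one or two donors. Phospho-eIF2α need not fall if the compound acts downstream. Keep the lentiviral reporter for ranking compounds in a cell line, since transducing each donor adds culture time and variability. Even there, check an apparently complete block with an ATF4 blot in the same medium. A weakly induced 5′UTR reporter can overstate suppression under cysteine/methionine starvation, though this may not extend to tryptophan.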